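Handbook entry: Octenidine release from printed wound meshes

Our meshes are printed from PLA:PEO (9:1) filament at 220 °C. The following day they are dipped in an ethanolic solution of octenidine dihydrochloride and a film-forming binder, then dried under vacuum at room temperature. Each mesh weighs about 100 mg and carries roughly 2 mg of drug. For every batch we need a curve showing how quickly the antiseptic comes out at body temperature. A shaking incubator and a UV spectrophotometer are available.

Use an ordinary release test in water for these meshes.

1. Check the batch record for the drug's heat exposure. Octenidine dihydrochloride that passes through a melt at about 220 °C can become poorly water-soluble while remaining active. Such products need a medium chosen for the heated drug, usually starting with 2 wt% Tween 20. Our drug is applied after printing and dried at room temperature, so the purchased salt's solubility applies.

2. Extract and assay several meshes to find the drug content per unit mass. Dip coating varies, so the nominal load is an unreliable denominator.

3. Confirm that the medium volume is at least 3 × drug load / solubility, which keeps saturation from slowing release. For 2 mg in 20 mL, the solubility must reach 0.3 mg/mL, and the unheated salt comfortably exceeds this in water.

4. Put each weighed mesh in 20 mL of water and shake at 100 rpm and 37 °C. Fixed conditions make batches comparable.

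5. Withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, replacing it with warm water to maintain the volume. Add earlier samples if the coating empties quickly.

6. Read absorbance at 280 nm against standards in water. Use meshes coated without drug as blanks, since leached material may also absorb.

7. Calculate the released fraction as (CₙV + vΣCᵢ)/M. Here Cₙ is the current concentration, V is 20 mL, v is 1 mL and M is the measured drug content. The sum of earlier concentrations accounts for drug removed during sampling.

8. Extract the spent meshes, because released and retained drug should together match the starting content.

If the report will discuss delivery to wounds, run simulated wound fluid in parallel with its own standards and blanks. Water is sufficient for the routine batch curve.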